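Living things bring their recent past into a test, however uniform the test is.

Cultured rat visceral fat responds to the hormone angiotensin II by turning down a fat-processing gene. Fat from fasted donors appears unresponsive in identical medium, probably because a protein that relays the signal was scarce at collection.

Breeders rank winter wheat by the fluorescence of frozen and thawed leaves. Late-winter leaves predict survival better than newly hardened ones given the same freeze, possibly because weeks of natural frost condition their membranes.

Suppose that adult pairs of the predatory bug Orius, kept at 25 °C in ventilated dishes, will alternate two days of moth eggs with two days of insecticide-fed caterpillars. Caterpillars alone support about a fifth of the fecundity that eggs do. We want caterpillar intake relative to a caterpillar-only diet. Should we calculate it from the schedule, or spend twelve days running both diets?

Each test period follows a spell of better living, whose effects may outlast it.

| Material | Earlier condition | Shared test |
|---|---|---|
| Fat | Fed or fasted | Hormone |
| Leaf | Much or little frost | Freezing |
| Bug | Eggs or caterpillars | Caterpillars only |

The schedule gives 50% by assuming that recently egg-fed bugs hunt like undernourished ones. That overstates intake, so avoidance could pass for tolerance of the insecticide.

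Run both diets. Orius largely waits out two-day gaps in rich food, probably on reserves, eating only about a third as many caterpillars even with nothing else available. Expect overall intake near 0.3 × 0.5, or 15%. Offer equal, surplus numbers in both treatments, count survivors at every change, and correct for losses in predator-free dishes.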